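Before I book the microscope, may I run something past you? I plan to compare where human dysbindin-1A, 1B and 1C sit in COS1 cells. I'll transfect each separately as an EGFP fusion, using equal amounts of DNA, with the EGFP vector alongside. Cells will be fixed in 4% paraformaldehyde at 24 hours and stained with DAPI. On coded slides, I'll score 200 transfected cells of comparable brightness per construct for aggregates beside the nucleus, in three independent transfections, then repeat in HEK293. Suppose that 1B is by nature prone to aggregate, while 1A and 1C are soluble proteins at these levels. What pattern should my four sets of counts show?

EGFP could in principle encourage clumping, because it dimerises weakly, with a dissociation constant of roughly 100 µM. At a rough cellular concentration of 1 to 10 µM, only about 2 to 15% would be paired, and pairing alone does not build an inclusion. The tag might reinforce an assembly that has already concentrated the protein, but all three isoforms carry it and are compared at similar brightness. To erase the contrast, it would have to drive two soluble isoforms into aggregates nearly as often as 1B, which is unlikely. The vector control will show the background from EGFP and transfection.

Timing and expression load also deserve a check. Transport along microtubules can gather small aggregates beside the nucleus within hours, so 24 hours should suffice for an aggregation-prone protein. COS1 cells can amplify plasmids carrying an SV40 origin, and the brightest cells may overload their protein disposal machinery. However, 1A and 1C are taken to be soluble at these levels, and matching on unsaturated whole-cell fluorescence keeps the loads comparable. Ordinary HEK293 cells lack this amplification and provide a further check.

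The counts should therefore show one high set and three low ones. A substantial fraction of the 200 cells expressing 1B should contain aggregates beside the nucleus in each transfection, while 1A and 1C should be largely diffuse, with counts at or near the almost zero level of EGFP alone. HEK293 should show the same pattern, although the percentage for 1B may differ.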